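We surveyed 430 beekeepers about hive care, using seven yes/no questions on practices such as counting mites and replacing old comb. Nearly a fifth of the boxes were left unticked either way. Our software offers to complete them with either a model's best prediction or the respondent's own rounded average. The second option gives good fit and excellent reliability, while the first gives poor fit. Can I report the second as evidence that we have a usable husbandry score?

Neither run tells you that. Best predictions convert probabilities into certainties, which can make Q1 reject a true Rasch model much of the time, despite refitting and even with random omissions. Rounded averages make beekeepers agree with themselves, so fit can look acceptable while reliability rises and trait variance may roughly double.

Switch completion off. Estimate the model by marginal maximum likelihood from the ticked answers, report those difficulties, and build scalability H from pairwise counts. Since this can still over-reject slightly, also test fit on fully completed surveys, bearing in mind that careful keepers may be overrepresented there.

For a filled version, randomly assign yes with probability 1/(1 + exp(δ − θ)), using question difficulty δ and keeper level θ. Leave anyone with fewer than four answers unfilled.

Magnitudes for seven questions are uncertain. Create artificial surveys from your estimates, erase a fifth of the answers, both indiscriminately and chiefly among low scorers, and repeat everything. Check the shifts in rejection, H, reliability, variance and difficulty spread before dropping any question.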